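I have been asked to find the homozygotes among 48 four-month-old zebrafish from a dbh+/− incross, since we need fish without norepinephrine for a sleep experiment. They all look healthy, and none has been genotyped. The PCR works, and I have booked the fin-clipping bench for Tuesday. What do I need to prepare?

Each genotype comes from a fin clipped under anesthesia, and about twelve of these fish will be dbh−/−. Such adults often die after the standard 0.16 mg/ml tricaine but survive 0.08 mg/ml. I cannot pick them out, so everyone gets 0.08 mg/ml, starting with the first fish. Waiting for trouble would cost me the animals I need. I will mix 4 ml of buffered 4 mg/ml stock with 196 ml of system water. This dose rests on one laboratory's experience, so I will genotype any casualties. Homozygotes also sometimes die around mating, so I will keep heterozygotes as breeders.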